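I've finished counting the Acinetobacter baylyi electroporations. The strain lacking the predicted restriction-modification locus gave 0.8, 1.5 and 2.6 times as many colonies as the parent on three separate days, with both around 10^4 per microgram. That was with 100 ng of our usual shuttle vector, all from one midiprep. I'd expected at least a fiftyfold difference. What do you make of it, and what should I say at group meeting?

My reading is that deleting this locus makes little net difference with this prep, but that doesn't tell you whether it restricts. Your ratios average about 1.5 and straddle one, which is ordinary electroporation scatter. Three days can't exclude a small effect, but they do rule out a fiftyfold gain under these conditions.

That leaves a few explanations, likeliest first.

1. The vector may not be a target, because it lacks recognition sites or its existing methylation protects it. Check REBASE for a known or predicted motif and search the vector sequence. Also check the midiprep's source, since DNA from the A. baylyi parent would already be protected.
2. The locus may be inactive under your conditions. Look for a disrupted nuclease gene and check expression by RT-PCR. Comparing parent and mutant methylomes would reveal an active methylase and its motif, though it wouldn't prove restriction.
3. Something else may limit both strains, such as another defense system or poor plasmid establishment. Scan the genome with DefenseFinder or PADLOC and try a second replicon.
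4. The mutant may have swapped one barrier for another. Losing the methylase can derepress a methylation-dependent (Type IV) nuclease that attacks DNA methylated by E. coli Dcm or the parent. How often this happens is unknown.

The quickest informative experiment is to prepare the vector from the parent, the mutant and E. coli, then electroporate equal amounts of each into both strains, with a no-DNA control. If the locus restricts, the parent should accept its own DNA much better than mutant-derived DNA. If the mutant strongly prefers its own DNA to the parent's, suspect a swapped barrier: test whether restoring the methylase alone relieves it, and measure restriction with an endonuclease-only mutant. If both Acinetobacter preps beat the E. coli prep in both strains, suspect a shared barrier. If everything is similar, restriction probably isn't limiting this vector. Since A. baylyi is naturally competent, include a no-pulse control to check for uptake during recovery.

At group meeting, show the three paired counts on a log scale and say: "Deleting the locus had no clear net effect with this vector. Ratios were 0.8 to 2.6, against an expected fiftyfold. With a whole-locus deletion and one prep, the system's contribution is still undetermined, so next I'm checking for sites and varying the DNA source."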